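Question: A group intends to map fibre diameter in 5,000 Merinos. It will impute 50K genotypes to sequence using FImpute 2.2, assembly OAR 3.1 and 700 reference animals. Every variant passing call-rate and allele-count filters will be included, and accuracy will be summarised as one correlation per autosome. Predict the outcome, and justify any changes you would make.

Model answer: The plan infers a dense set of values from an unevenly spaced sample, then judges success over very large units. Such inference is weakest where samples are scarce and the underlying pattern is complex. Broad summaries dilute these failures almost to invisibility.

Here the weak regions have few array markers and unusually many sequence variants, probably owing to segmental duplications, assembly errors or extreme polymorphism. Completed chromosomes should look similarly accurate while containing windows with correlations below 0.7, so unreliable associations would be accepted. It is also known, though not deducible, that one such region can abort a whole FImpute chromosome. Chromosome 10 is the likely casualty, although panels may differ.

The group should find these regions in advance by comparing marker and variant counts in 1-Mb windows with chromosome medians. It should remove 70–74 Mb of chromosome 10 from the reference, target and map files, renumber the markers, and declare that interval untested. Other suspect blocks should remain, flagged, unless they prevent completion. Five-fold cross-validation should be plotted per megabase, and associations distrusted in windows below about 0.7.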